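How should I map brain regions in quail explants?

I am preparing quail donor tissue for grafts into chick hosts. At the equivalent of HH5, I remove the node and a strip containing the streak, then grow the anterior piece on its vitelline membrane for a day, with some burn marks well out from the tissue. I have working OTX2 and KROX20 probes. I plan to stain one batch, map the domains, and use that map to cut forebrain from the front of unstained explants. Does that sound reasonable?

Change the culture before making the map, because the front may not be forebrain. Removing that strip splits the neural plate. In chick, loosely confined halves fold separately, collide and protrude backwards into the opening. The brain often ends up inverted, with patches of OTX2 behind KROX20, so cutting by position could give you hindbrain.

Clear yolk and saline from the explant and nearby membrane. Nudge the two sides into contact with an eyelash knife. With a soldering iron at about 250°C, burn small spots in the membrane to make a complete barrier close to the tissue. Distant marks leave the extraembryonic tissue room to spread. Check that the edges still meet, note which end is anterior, and incubate for about 24 hours. Use closure and tight confinement together, as neither has been shown to suffice alone.

The evidence is limited to examples in chick, so verify it in quail. Pilot the burn distance, and look for a healed midline with OTX2 ahead of KROX20. Co-stain for CHORDIN to detect leftover or regenerated node.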